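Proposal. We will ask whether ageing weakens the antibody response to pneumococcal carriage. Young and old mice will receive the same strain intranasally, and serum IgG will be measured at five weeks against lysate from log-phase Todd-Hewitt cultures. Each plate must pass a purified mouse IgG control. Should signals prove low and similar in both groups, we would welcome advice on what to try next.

Review. A failing conjugate is the first thing most readers would suspect, but your IgG control would expose it.

I would look at the assumption that a convenient culture represents the organism in its host. When cells adopt another mode of growth their composition changes, and amplifying the signal cannot recover binding to an absent target. Pneumococci in the nose live in aggregates and biofilms, unlike your log-phase cells. Young mice could thus make considerably more antibody than old ones while both read near the floor, and you would conclude that age is irrelevant.

Make a second antigen your next step. Antibodies from carriage recognize biofilm lysate more strongly than broth lysate, probably because it better resembles what the host saw. Poor biofilm formers add little, so screen the coating strain with crystal violet and bring in a strong former if needed. Harvest the washed adherent layer from undisturbed 24-hour dishes, and process it alongside broth cells at OD 0.3–0.5. Coat both at 2 µg/mL with residual detergent low and equal. Reserve enough serum, including naive sera of both ages, to test on both before accepting a null result.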